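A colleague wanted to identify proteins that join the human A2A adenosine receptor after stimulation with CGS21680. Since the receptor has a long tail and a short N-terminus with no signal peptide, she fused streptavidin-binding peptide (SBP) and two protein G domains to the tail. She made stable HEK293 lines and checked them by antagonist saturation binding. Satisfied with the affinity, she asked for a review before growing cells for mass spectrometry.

The construct should be rebuilt before she scales up. On the A2A tail, this cassette makes agonist roughly twentyfold less potent at raising cAMP while leaving antagonist affinity normal, so her check could not reveal the defect. Poor Gs coupling is the likely cause, although that is an inference. A long tail does not guarantee room for a tag, and the short N-terminus accepts this cassette with normal signalling.

She should place two protein G domains, a TEV site and SBP after the start codon, followed by the full receptor with its native stop codon. She then needs about three stable clones and untagged controls of similar Bmax, because spare receptors can conceal weak coupling. Full CGS21680 curves for cAMP should give an EC50(tagged)/EC50(untagged) near one, judged against clonal variation, with a comparable maximum. One saturating dose could hide lost potency.

Once the lines pass, she can purify, with untransfected cells alongside. She should also check surface expression, since some partners will come from immature receptor in the endoplasmic reticulum.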